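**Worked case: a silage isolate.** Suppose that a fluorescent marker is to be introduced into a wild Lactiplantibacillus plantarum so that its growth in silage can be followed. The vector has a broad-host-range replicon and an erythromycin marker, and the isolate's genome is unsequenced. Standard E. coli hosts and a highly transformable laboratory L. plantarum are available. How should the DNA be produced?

Whichever host is chosen will modify the DNA, and a different organism will then inspect it. Kinship is a poor guide to passing that inspection, because defence genes vary even among close relatives. A modification that protects in one cell may be useless in the next, or may provoke attack.

Here the laboratory strain would supply the methylation, and the isolate's unknown nucleases would inspect it. A mismatch could lower the yield until a workable isolate was dismissed as untransformable.

In bifidobacteria, methylation from another strain of the species can be worse than none, probably because it adds targets for enzymes that cut methylated DNA. The default there is dam⁻ dcm⁻ E. coli, unless the donor derives from the recipient or is a verified match. For L. plantarum, the same penalty is a suspicion to be tested. Verify the construct, purify it from dam⁻ dcm⁻ E. coli, and compare it with an equal mass from the laboratory strain. Use one batch of the isolate's cells, in triplicate, with a no-DNA control. Adopt the relative as donor only if it gives more colonies per microgram.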